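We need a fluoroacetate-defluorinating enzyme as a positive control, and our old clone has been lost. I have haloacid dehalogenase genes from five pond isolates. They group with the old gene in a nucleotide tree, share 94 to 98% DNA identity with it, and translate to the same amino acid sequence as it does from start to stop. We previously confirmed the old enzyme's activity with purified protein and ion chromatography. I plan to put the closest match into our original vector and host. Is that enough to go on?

Your DNA differences are all synonymous, so each of the five genes encodes the very protein you already confirmed, including its C-terminus. Go ahead with the closest match.

Choosing by resemblance becomes risky when homologs differ in amino acid sequence. Residues beyond the active site can then change specificity, and neither a shared clade nor a compact simulated halide pocket establishes defluorination. That is when a classifier trained on complete, assayed sequences is worth trying. Here it would receive five identical inputs and have nothing to rank. You only need routine cloning and an activity check.

1. Amplify the complete coding region with a high-fidelity polymerase. If that isolate is awkward to work with, use any of the other four.
2. Rebuild the original construct with the same start, tag, linker, and stop. Sequence the insert and both junctions.
3. Express it under your previous conditions, beside an empty-vector culture. Look for soluble protein on a gel, since synonymous codons can affect yield.
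4. Give both cultures two HEPES washes to remove phosphate, which interferes above 100 µM. Hold the cells at 37 °C for 24 hours with 1 mM fluoroacetate, and set up a separate chloroacetate reaction to check general dehalogenase function.
5. Combine 200 µL of each fluoroacetate supernatant with 40 µL of detection mix containing 250 µM zirconium, 400 µM xylenol orange, and 7.8 M HCl. Measure within 15 minutes, using fluoride standards prepared in the same matrix. Look for A480/A540 above 1.8, corresponding to over 100 µM fluoride. The empty vector should fall below 1.2.
6. Confirm the new preparation once by purifying the enzyme and measuring fluoride by ion chromatography, then freeze backup stocks.

If neither substrate is turned over, troubleshoot expression and handling first. Once the clone passes, use it as your fluoroacetate control just as you used the old one.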